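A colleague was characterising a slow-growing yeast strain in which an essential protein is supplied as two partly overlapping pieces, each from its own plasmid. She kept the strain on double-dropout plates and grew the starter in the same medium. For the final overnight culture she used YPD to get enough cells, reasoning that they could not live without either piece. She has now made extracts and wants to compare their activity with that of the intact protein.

Regrow the cells with both markers selected throughout, including that last night. Viability demands only the protein's function. Recombination across the overlap can probably rebuild the gene, freeing cells from one plasmid and letting them outgrow the rest, which would understate the defect. Full-length protein can appear overnight, although how often is poorly known. Double selection can keep it undetectable, but recombinants may retain both markers. Immunoblot every preparation with antibodies recognising both pieces, beside an identically grown full-length control, and discard any preparation containing intact protein.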